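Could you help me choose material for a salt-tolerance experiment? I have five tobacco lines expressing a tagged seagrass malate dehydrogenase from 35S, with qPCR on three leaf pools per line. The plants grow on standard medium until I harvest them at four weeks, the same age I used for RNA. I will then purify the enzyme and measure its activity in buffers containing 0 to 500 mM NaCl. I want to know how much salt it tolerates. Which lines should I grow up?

Most people would start with the highest expressers on standard medium, and you should too. That choice becomes risky when living plants face the stress, since they may lose much of a 35S-driven transcript just when its benefit is being scored. Your salt goes into a cuvette after purification. It cannot affect transcription or RNA survival in the harvested leaves, so your qPCR already describes the relevant conditions.

Here is what I would do:

1. Subtract the average reference Ct from the transgene Ct in each pool, and take the two lines with the smallest mean difference.
2. Confirm full-length protein with a blot against the tag, and expand whichever line yields more.
3. Make at least three independent preparations. Process wild-type leaves alongside them to check for carryover of tobacco's own enzyme.
4. Assay equal amounts of protein across your salt series, holding pH, temperature and substrate concentrations constant.
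5. Plot initial rates as a fraction of each preparation's rate without added NaCl.

You can begin growing the plants now.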